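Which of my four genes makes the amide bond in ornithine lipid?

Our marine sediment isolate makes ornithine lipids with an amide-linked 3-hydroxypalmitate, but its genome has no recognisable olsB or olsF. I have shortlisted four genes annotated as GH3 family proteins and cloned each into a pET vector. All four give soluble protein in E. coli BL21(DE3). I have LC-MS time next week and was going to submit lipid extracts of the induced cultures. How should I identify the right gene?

Break the cells open and assay each lysate with added substrates, testing plain palmitate as well as 3-hydroxypalmitate. An active GH3-like enzyme can make nothing detectable in living E. coli, and the hydroxy acid found in your mature lipid can give a far weaker signal than palmitate. Either effect could make you discard the right gene.

For each acid, dry 10 µL of a 200 mM stock with 100 µL of 0.1% Triton X-100, resuspend in Tris and sonicate for 20 minutes. Bring to 200 µL with 100 µL extract (about 1.5 mg/mL protein) and final concentrations of 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and 1 mM ornithine. That ornithine level is an untested starting point.

After 30–60 minutes at 30°C, add 500 µL methanol and 250 µL chloroform, finish a Bligh–Dyer extraction and pool several replicate organic phases. N-palmitoyl ornithine appears at [M−H]⁻ 369.312. It should be missing with empty vector and drop sharply without ATP, magnesium or fatty acid. These conditions rest on one enzyme, so check other chain lengths too.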